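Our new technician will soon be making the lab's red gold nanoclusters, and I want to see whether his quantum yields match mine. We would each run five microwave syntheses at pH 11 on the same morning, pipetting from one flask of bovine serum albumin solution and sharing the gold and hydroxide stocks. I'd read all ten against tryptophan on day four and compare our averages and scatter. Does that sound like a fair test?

The usual approach attributes a gap to the operator, which misleads when people use different albumin. In this synthesis, non-defatted ≥96% bovine albumin gives about 30% less quantum yield than ≥98%, and palmitic acid supplementation brightens clusters made in defatted protein.

You two are drawing from one flask, however, so the grade and everything accompanying the protein are identical in all ten reactions. Your test is fair. Make the five batches each, read them on day four, and compare the means and standard deviations just as you propose.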